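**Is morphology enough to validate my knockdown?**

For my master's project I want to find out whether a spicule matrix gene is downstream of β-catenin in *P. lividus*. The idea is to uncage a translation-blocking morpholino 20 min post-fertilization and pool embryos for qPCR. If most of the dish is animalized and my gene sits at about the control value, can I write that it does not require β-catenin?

**Best answer:** No. Skeletogenic genes that do require β-catenin give exactly that result on your schedule. Their expression disappears when translation is blocked before fertilization, even though the two treatments produce mostly similar-looking embryos.

Put ordinary, uncaged morpholino into eggs first, then add sperm. Make sure both *tbr* (skeletogenic) and *foxA* (endoderm) are gone relative to controls, and look at your gene by qPCR and in situ. Loss means dependence, while an unchanged amount and distribution support independence. Until you have that experiment, write "inconclusive."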